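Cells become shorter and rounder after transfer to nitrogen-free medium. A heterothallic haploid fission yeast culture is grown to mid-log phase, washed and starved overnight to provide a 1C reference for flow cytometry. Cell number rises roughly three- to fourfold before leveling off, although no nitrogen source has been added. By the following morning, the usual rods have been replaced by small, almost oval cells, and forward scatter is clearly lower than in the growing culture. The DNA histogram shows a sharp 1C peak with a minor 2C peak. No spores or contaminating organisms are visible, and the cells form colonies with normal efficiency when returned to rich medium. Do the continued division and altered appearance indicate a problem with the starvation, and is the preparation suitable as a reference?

Nothing is wrong. This is the normal response of fission yeast to nitrogen starvation, and the preparation is suitable as a 1C reference.

Most growing cells are in G2. When nitrogen is removed, they use internal reserves to divide about twice with very little growth, then arrest in G1. That explains the three- to fourfold increase in number, the small, rounded cells and the lower forward scatter. The minor 2C peak is also expected, and represents cells that arrested in G2 plus a few unseparated pairs. A heterothallic strain has no mating partner, so there should be no spores, and normal plating efficiency confirms that the cells are healthy.

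To get the most from the reference:

1. Fix a large batch in cold 70% ethanol and store it at 4°C, where it will keep for months.
2. Process an aliquot alongside each experiment, using matched cell numbers. A usual preparation is 2 to 3 million cells, rehydrated in 50 mM sodium citrate, treated with 0.1 mg/ml RNase A for at least two hours at 37°C, and stained with 1 µM Sytox Green or about 4 µg/ml propidium iodide.
3. Sonicate briefly and acquire on a linear fluorescence scale, checking that the scatter threshold and gates include these small cells.
4. Run a log-phase haploid culture as the 2C reference. It should show essentially one peak, because replication normally occurs before the daughters separate.

Small, starved cells have less cytoplasmic and mitochondrial background than growing cells, so their 1C peak may not fall at exactly half the log-phase signal. The minor 2C peak provides a useful internal check on the spacing. If you need a reference closer in size to growing cells, treat a culture with 12 mM hydroxyurea for about three hours at 30°C, avoiding longer incubations because the peak drifts upward as replication creeps on.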